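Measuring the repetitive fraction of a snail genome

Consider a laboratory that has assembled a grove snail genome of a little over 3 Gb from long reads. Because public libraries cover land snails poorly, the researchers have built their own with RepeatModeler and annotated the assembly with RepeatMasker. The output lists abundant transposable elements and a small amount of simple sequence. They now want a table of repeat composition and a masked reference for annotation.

Such output is incomplete evidence of repeat content. Satellites with long units are poorly served both by interspersed repeat discovery and by RepeatMasker's search for short motifs. In a satellite-rich assembly, something like a quarter of the sequence can go uncounted. How often this happens is poorly known, so each genome needs its own measurement.

First, the interspersed repeats are hardmasked in a duplicate assembly. Tandem Repeats Finder is then run on the duplicate with `2 7 7 80 10 50 500 -d -h -l 10`. A maximum period of 2000 replaces 500 if it appreciably improves coverage on a test chromosome. Hits are converted to zero-based intervals and merged to remove redundant reports.

Repeat fraction = length of (tandem intervals ∪ RepeatMasker intervals) / assembly length.

The extra tandem bases receive a separate table row, and the whole union is softmasked in the original assembly. Self dot plots of the remainder reveal overlooked arrays.

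Class percentages depend on the pipeline even where interspersed totals match. They are therefore reported as ranges, using an independent annotation such as HiTE's.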